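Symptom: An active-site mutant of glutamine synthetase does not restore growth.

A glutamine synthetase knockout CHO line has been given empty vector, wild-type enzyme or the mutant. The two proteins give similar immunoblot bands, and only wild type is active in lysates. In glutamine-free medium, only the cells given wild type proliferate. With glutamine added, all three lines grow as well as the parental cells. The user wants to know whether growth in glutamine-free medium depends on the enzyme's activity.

Interpretation: Yes, the usual reading applies. The cells stop growing because they cannot make glutamine.

A mutant's failure to rescue is ambiguous when the phenotype might depend on another job of the protein, such as holding a partner, which the substitution could also have damaged. That situation calls for inactivating the enzyme through different mechanisms and domains. Here, however, the reaction product restores normal growth to cells that have no enzyme protein at all. Supplying glutamine replaces everything the protein was needed for in this assay, so additional classes of mutant are unnecessary.

Action: Seed equal numbers of each line with and without glutamine, washing first to limit carryover. If the medium contains serum, use dialyzed serum. Count viable cells over several days in independent cultures, and present the growth curves alongside the blot and lysate activities. Report that growth without added glutamine requires glutamine synthetase activity, citing both the mutant and the rescue by product. Assess any other phenotype of the knockout separately.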